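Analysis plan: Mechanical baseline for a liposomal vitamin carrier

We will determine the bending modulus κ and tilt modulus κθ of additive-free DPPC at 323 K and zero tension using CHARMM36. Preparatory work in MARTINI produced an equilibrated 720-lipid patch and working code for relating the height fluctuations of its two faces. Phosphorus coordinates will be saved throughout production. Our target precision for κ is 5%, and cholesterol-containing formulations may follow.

Correlated height data arise because thermal motion bends both leaflets together at long wavelengths. Beyond a decoupling wavevector qd, that shared motion is lost. For DPPC, qd is approximately 1.1 nm⁻¹ in MARTINI but 0.82 nm⁻¹ in CHARMM36, so the preparatory patch cannot set the production size.

**System size.** We will initially accept q < 0.9qd, or 0.74 nm⁻¹, and require at least four distinct nonzero magnitudes for our three parameters. Magnitudes follow from q = (2π/L)√(i² + j²), with integer i and j, L = √(Na/2), N lipids and a = 0.63 nm². The existing patch supplies only 0.42 and 0.59 nm⁻¹, whatever the run length. We will therefore build 2,048 lipids, above both the 1,500-lipid floor and the roughly 1,800 advised for our target. This gives L = 25.4 nm and five magnitudes clearly inside the window.

**Sampling.** The largest undulations evolve much more slowly in the all-atom model. We will schedule 1.5 microseconds and extend the run if the uncertainty requires it.

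**Estimation.** Fourier amplitudes of the two phosphorus surfaces will give the cross-spectrum C(q) = Re⟨h₊(q)h₋(q)*⟩. We will estimate κ, κθ and qd jointly from the leading-order expression

L²q⁴C(q)/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴].

The fitted qd will define a revised window. If that contains fewer than four magnitudes, we will enlarge the membrane.

**Uncertainty.** We will compare wavevectors of identical magnitude and repeat the fit over different ranges. We will report κθ and qd together, since they trade off in pure DPPC.

**Plausibility.** We anticipate κ near 26 kT and κθ near 60 mN/m. Agreement with MARTINI will not count as convergence, because that model is modestly stiffer in bending and about twice as stiff in tilt.

**Scope.** Support for these sizes is narrow and confined to CHARMM36 DPPC. Cholesterol can shift qd substantially, so each later formulation will receive its own estimate and wavevector count.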